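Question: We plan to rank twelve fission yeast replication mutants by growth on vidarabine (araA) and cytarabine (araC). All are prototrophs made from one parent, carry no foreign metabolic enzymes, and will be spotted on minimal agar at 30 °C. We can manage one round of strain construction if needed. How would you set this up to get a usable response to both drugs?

Best answer: Background variation is the usual worry in such a ranking, but your shared parent takes care of that.

I would think instead about the fact that you are supplying precursors, which the cell must turn into inhibitors. A precursor has to enter and then be converted. If the host barely performs the conversion, even generous delivery achieves little. Here the active forms are triphosphates, and you are relying on native enzymes to add the first phosphate. If they can't, all twelve mutants will look resistant and their real differences will be lost.

That first phosphorylation is the main obstacle in W303 budding yeast. On defined medium without thiamine, adenine, uracil and leucine, human adenosine kinase (ADK) plus human deoxycytidine kinase (DCK) sensitises it to both drugs without a foreign transporter. Fission yeast is only distantly related, so treat this as a lead to test.

Put both kinases on one construct, with fission yeast promoters, and integrate it into the parent and a Pol δ proofreading mutant. Confirm expression by blotting. Leave those four supplements out, spot threefold dilutions beside kinase-free controls, titrate each drug from around 10–20 μM, and watch for five days. Kinase-dependent inhibition would show that native uptake is adequate, and you could then convert the panel. Add the human transporter hENT1 only if the response stays weak with both kinases expressed.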